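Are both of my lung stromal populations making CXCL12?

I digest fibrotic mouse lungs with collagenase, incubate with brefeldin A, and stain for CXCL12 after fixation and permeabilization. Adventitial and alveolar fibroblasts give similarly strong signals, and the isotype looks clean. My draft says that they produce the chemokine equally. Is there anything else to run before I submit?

Your only CXCL12 stain comes after permeabilization, and this chemokine binds cell surfaces through receptors and heparan sulfate. The antibody sees both the outside and the inside, so a fibroblast coated with its neighbors' CXCL12 can look as bright as one making it. Bound ligand can survive collagenase, and brefeldin A does not remove it. Your isotype would look clean either way, because captured CXCL12 stains specifically.

Repeat the experiment with brefeldin A present through digestion and incubation, for about four hours altogether. Then make the change that matters most, which is to split each lung suspension. Stain one aliquot while it is intact and cold, then wash, fix and permeabilize it. This gives surface signal. Stain the other after permeabilization to get total signal. Use the same antibody, concentration and instrument settings, with a background control for each aliquot.

For each population in each mouse, subtract background from the median intensities and calculate:

Internal signal ≈ total − surface.

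Surface fraction ≈ surface / total.

Fixation changes staining, so these are estimates. Check them by covering surface epitopes with unlabeled antibody of the same clone before staining internally.

Compare the populations on internal signal. Then measure Cxcl12 transcript in each by sorted-cell qPCR, single-cell RNA sequencing or in situ hybridization, because protein inside a cell may have been endocytosed. Call a population a producer when both measurements agree. Mostly surface signal with little transcript suggests capture, although it neither rules out some production nor identifies the supplier. Look at endothelium and other compartments before naming a main source.

Evidence for subset-specific capture is narrow, and this correction has not been validated, so let your own surface fractions guide you. If they are negligible, capture matters little. For now, write that both populations stained positive in an assay that cannot separate synthesized from surface-bound CXCL12.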